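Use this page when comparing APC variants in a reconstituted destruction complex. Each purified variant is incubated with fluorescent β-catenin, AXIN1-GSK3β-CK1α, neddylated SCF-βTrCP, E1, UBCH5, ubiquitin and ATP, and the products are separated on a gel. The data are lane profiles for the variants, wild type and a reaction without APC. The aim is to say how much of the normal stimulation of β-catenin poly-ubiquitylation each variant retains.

Each smear forms when AXIN1-bound kinases phosphorylate β-catenin and the ligase then ubiquitylates it. APC speeds phosphorylation, but unrestrained kinases accomplish so much without it that differences between variants shrink.

1. Titrate CHIR-99021 from 0 to 20 µM, with and without wild-type APC, holding DMSO constant. Partly inhibited GSK3 depends more on APC, which can raise stimulation to about sixfold.
2. Sample at 15, 30 and 60 minutes, and select the greatest fold stimulation with detectable baseline and leftover substrate. Expect roughly 5 µM and 30 minutes at 5 mM ATP, but trust your pilot, because this optimum is provisional.
3. Give every comparison tube the chosen dose, since both references shift with it. Retitrate if kinase or competing ATP levels change.
4. Measure f, the poly-ubiquitylated fraction, in the β-catenin channel, because free chains contaminate the ubiquitin channel.
5. Average [f(variant) − f(no APC)]/[f(wild type) − f(no APC)] over three independent experiments to express retained stimulation.
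6. Omit the AXIN1-kinase complex for a negative control, because low-micromolar inhibitor does not abolish activity.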